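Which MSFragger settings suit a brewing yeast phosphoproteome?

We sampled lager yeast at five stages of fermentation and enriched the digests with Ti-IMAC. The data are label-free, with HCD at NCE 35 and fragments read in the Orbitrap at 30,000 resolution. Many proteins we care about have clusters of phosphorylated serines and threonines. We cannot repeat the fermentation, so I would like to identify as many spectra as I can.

The most useful change is to take phosphate out of the variable modifications and search it only as a labile mass offset.

At NCE 35, your precursors include the phosphate mass, but most fragments have shed it. An offset describes exactly that, whereas a variable modification predicts fragments with phosphate attached. Using both sounds safer, yet you should expect around 15% more matches from offsets alone. The likely reason is that all those positional variants push up the score needed to pass the FDR filter, though this remains unproven. Near NCE 25, the two choices would be about even.

Your clustered sites are no exception. Once the phosphates are gone, their total mass and the backbone fragments identify the peptide.

1. Disable the variable phosphate entry.
2. Turn on labile mode and list 0, 79.96633, 159.93266 and 239.89899 as offsets on S, T and Y, covering up to three phosphates.
3. Turn on delta mass localization. Give −18.01056 as the fragment remainder, which is the shift left after phosphoric acid departs.
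4. Enter nothing for diagnostic ions or peptide remainder ions.
5. Leave neutral loss removal enabled, because plain dehydration resembles that remainder.
6. Output mass shifts as variable modifications, rescore with Percolator and filter at 1% FDR.
7. Run PTMProphet in lability mode, as the search cannot position several sites. Exclude the phosphoric acid neutral loss here, or water losses may point to the wrong residue.

The chemistry should carry over to yeast, but the expected margins rest on limited human data and say nothing about localization accuracy. To check, search a few files with variable-to-offset splits of 3:0, 2:1, 1:2 and 0:3 at the same FDR. Compare unique peptides and confident sites too, and inspect some new matches for convincing backbone and remainder ions.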